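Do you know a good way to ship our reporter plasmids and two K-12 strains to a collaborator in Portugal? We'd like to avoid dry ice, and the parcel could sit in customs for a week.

Send the plasmids dried on filter paper and the strains as agar stabs. Both will tolerate a few weeks at ambient temperature.

Spot about 1 µg of each plasmid inside a pencilled circle, dry, and bag separately. Your collaborator can soak each spot in 50 µL TE and transform a few microlitres. Grow duplicate stabs overnight in screw-cap vials of LB agar, seal, and pack in a leakproof secondary container with absorbent. Have them streaked on arrival.

Use a courier and declare them as nonpathogenic E. coli K-12 and noninfectious DNA for research, with a nominal value. Engineered strains may need UN3245 labelling, so check with your shipping office. Get the recipient's EORI number and confirmation of any import paperwork before sending.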